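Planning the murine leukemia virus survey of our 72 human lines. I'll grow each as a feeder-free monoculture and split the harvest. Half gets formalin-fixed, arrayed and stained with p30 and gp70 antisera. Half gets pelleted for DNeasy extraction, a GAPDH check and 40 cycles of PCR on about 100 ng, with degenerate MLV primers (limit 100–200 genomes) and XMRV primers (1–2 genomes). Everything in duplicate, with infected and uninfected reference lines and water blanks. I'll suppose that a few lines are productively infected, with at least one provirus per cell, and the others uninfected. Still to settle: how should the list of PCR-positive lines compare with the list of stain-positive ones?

The degenerate primers are about 100 times less sensitive than the XMRV pair, so could they miss a stained line? At roughly 6–7 pg per diploid cell, 100 ng represents about 15,000 cells, or perhaps half that for highly aneuploid lines. One provirus per cell therefore supplies roughly 40–150 times the detection limit, so the gap doesn't matter here. Productively infected cells also make p30 and gp70, and feeder-free cultures have no mouse cells contributing endogenous proviruses.

The lists should match, with the same few lines positive by staining and degenerate PCR, and the rest negative by both. The XMRV primers should flag only those infected lines carrying XMRV or a very close relative.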